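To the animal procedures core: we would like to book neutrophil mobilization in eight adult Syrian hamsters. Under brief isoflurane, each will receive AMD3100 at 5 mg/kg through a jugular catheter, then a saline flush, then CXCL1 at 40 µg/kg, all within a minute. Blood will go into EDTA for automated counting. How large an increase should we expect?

Thanks for the details. The flush separates your drugs in the tubing, but the animal meets them essentially together. Two acute responses that overlap can do harm that neither does alone, so individually acceptable doses are no guarantee.

For this pair, the warning comes from mice, where simultaneous delivery of your doses can be quickly lethal even to wild types. Findings differ among labs and no mechanism is established. We can't say that hamsters share the risk, but if they do, you could lose animals before the first count.

We propose leaving 20 minutes between AMD3100 and the CXCL1 that follows, a spacing that mice have tolerated. Let's check it in two or three hamsters under continuous observation, with humane endpoints agreed with the veterinarian. Any distress would mean stopping to review dose, route and interval. We would sample beforehand and at one, two and three hours after CXCL1. In mice the spaced pair gives about 10 to 14 times baseline, at most about double either drug alone, so use that for your first dilutions and adjust once we have hamster counts.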